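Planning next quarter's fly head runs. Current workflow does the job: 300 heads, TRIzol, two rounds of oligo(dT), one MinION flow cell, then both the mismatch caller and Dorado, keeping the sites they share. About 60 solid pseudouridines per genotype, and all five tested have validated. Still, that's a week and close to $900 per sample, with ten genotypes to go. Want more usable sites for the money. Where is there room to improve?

Your cheapest gain is probably dropping the requirement that both callers agree, since on RNA004 even fully modified sites can show almost no U-to-C mismatch. This may not hold everywhere, so check by validating five to ten Dorado-only sites.

- Reanalyze existing runs with Dorado alone, starting at 30 reads and 10% modification after subtracting the rate for the same 9-mer in one unmodified in vitro transcribed head library. Mask strain SNPs, and reserve high confidence for independently confirmed sites.
- Switch to PromethION flow cells, through a core if necessary. They typically give several times the reads for a modestly higher price.
- Try one oligo(dT) round, which saves time and RNA, and keep it if rRNA reads stay low.

Pilot this on one genotype, then batch the remaining extractions. If you only need to compare known sites, targeted bisulfite sequencing would be far cheaper.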